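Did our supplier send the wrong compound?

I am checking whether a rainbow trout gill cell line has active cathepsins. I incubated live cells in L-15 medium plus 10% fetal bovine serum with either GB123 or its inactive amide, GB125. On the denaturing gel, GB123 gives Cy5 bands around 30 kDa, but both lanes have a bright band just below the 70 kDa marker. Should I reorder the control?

That band alone is no reason to reorder. It is most likely serum albumin, about 66 kDa, which both non-quenched probes label strongly. The warhead is unnecessary for this, and the fluorescence survives an SDS gel. Quenched GB119 should give only a weak band there.

Repeat with JPM-OEt pretreatment. Albumin should stay, while true cathepsin bands should fade and also be absent with GB125. Quantify only the latter. I cannot vouch for trout cells specifically, so try running probe incubated in cell-free complete medium to see whether serum supplies the upper band.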